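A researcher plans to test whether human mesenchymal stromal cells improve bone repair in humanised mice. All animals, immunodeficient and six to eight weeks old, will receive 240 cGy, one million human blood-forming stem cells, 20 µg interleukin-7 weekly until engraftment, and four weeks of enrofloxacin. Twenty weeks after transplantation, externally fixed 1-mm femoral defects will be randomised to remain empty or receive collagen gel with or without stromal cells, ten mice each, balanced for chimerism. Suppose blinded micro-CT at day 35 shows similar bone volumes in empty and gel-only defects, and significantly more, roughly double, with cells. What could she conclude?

I start with what a femoral defect model assumes: a host whose marrow, periosteum and blood vessels can mount a repair. These mice have been irradiated and given a partly human immune system, so could their healing be too abnormal to interpret? The dose is sublethal and comes twenty weeks before surgery, although some lasting damage is possible, especially in radiosensitive scid strains. To create a false doubling, that damage would have to differ substantially between groups. All were conditioned alike, then randomised and balanced for chimerism, so it could alter the baseline and the room for improvement without manufacturing the contrast.

I also consider that micro-CT relies on mineral representing bone. A mineral-containing scaffold would undermine that, but collagen gel is essentially radiolucent, and the gel-only defects resemble empty ones. The carrier therefore offers no plausible explanation for a doubling.

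She can conclude that human stromal cells delivered in collagen roughly double defect bone volume at day 35 in these humanised mice, while gel alone gives no detectable benefit. That supports improved bone repair in this model, though it does not by itself establish mechanical strength or whether the human cells made the bone themselves.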